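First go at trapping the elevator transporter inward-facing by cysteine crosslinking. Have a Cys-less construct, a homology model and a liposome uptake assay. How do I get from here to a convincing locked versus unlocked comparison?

Aim for a reversible lock. Model both states and pick four to six scaffold and transport domain pairs with beta carbons about 4 to 6 Å apart inward-facing and over 15 Å outward-facing. Keep those that transport well when reduced. Pairs this close can lock spontaneously and some may resist routine DTT, so titrate up to 150 mM alongside Cys-less before rejecting an inactive one.

Screen with 100 µM copper phenanthroline for 15 minutes, quench with EDTA and NEM, and look for nonreducing gel shifts. Confirm near-complete linking by PEG-maleimide labeling of denatured samples without NEM. If yields are poor, try mercuric chloride or short bis-MTS reagents, which tolerate more model error.

Crosslink before reconstitution to cover both orientations, omitting NEM, then split the liposomes and reduce half with 20 mM DTT, or more if the gel shift persists. Keep DTT present during uptake to prevent relocking. Compare initial rates alongside identically treated Cys-less and single-cysteine controls. Inhibition that tracks crosslinking, reverses with DTT and spares substrate binding makes a convincing case.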